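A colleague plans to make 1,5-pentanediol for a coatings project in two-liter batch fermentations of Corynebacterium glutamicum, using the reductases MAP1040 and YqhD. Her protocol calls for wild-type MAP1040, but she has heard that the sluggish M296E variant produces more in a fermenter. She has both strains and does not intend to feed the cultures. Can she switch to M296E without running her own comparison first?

Yes. This is the very enzyme, host and process in which the slower variant wins. Despite having around a tenth of the catalytic efficiency and looking unremarkable in flasks, M296E gives about half again as much diol as wild type in batch, with double the cell density and no residual acid. The likeliest reason is that the cells face less toxic aldehyde. A later move to fed-batch would need its own confirmation, since with YqhD the fed culture still stalls and accumulates acid. For these batches, she should use M296E.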